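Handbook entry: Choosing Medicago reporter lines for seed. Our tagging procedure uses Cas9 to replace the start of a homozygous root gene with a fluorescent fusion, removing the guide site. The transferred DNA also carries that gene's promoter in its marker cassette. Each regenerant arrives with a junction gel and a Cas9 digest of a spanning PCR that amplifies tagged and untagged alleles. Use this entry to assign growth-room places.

1. Map the primers against every donor cassette. The shared promoter lets recombined donor produce a perfect junction at a random location.
2. Divide cut signal by total signal, including a starting-line control. It must cut completely, or failed digestion could pass for resistance.
3. Give the first places to fully resistant plants with any junction. Losing both sites probably reflects the strong, early cutting that favors heritable replacement. Keep oversized junctions, because a true event can have one end-joined side.
4. Give half-cut plants only spare places. Despite looking heterozygous, they often carry donor elsewhere or changes that miss the germline.
5. Self each plant and test twelve offspring, or more for suspected chimeras. Twelve give a 97% chance of a homozygote from a nonchimeric heterozygote.
6. Seek junction-positive offspring lacking the original allele, and sequence their spanning product, since end joining also causes resistance.
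7. Check both ends by blotting and long-range PCR, as either may be imperfect. Record outcomes by digest class, because this ranking rests on little evidence.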